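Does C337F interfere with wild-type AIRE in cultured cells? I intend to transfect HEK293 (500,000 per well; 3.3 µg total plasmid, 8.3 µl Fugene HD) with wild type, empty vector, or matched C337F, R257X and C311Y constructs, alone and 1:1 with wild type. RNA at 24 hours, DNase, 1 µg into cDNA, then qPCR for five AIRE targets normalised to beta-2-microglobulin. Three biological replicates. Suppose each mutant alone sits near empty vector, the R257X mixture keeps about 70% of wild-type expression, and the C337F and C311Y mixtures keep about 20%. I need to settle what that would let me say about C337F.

My first question is what differs between wild type alone and the mixtures, apart from the mutation. With total DNA fixed at 3.3 µg, a mixture contains half as much wild-type plasmid. If output were proportional to dose, that alone would give about 50%, or more if the response were partly saturated. The R257X mixture has the same dilution and retains 70%, so I use it as the main comparison. C337F is about 3.5-fold lower, which dilution does not explain. Even if R257X interfered slightly, that would make this comparison conservative.

Next I wonder whether mutant plasmids depress expression nonspecifically. DNA mass, reagent and backbone are matched, so general transfection stress should largely cancel, as should a uniform fall in RNA after normalisation. What might not cancel is the burden of a full-length protein compared with a truncated one, or a change in beta-2-microglobulin. But the reference would have to rise about 3.5-fold, or the targets fall selectively by that much, at half the mutant dose. I would then expect the full dose of mutant alone to push normalised expression well below empty vector, provided basal transcripts are measurable, and it doesn't. Wild type alone also carries a full load of full-length protein and activates well. I find this explanation unlikely, and the raw reference Ct values offer an easy check.

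Finally, equal DNA need not give equal protein. A modest difference in abundance could affect apparent potency, so I would want a western before ranking the mutants, but it would not erase the interference. AIRE works as a multimer, making inhibition by a full-length defective partner plausible, and C311Y provides the expected dominant-negative comparison.

I would say that C337F has little or no activity on these five targets and exerts a dominant-negative effect on co-expressed wild-type AIRE in HEK293 cells, similar to C311Y under these conditions. The molecular mechanism and dominance in heterozygous carriers would need separate evidence.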